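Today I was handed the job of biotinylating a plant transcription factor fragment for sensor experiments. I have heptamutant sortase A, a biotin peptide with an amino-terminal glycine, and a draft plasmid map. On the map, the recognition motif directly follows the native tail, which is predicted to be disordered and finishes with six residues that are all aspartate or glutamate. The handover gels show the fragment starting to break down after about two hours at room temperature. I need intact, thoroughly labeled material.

My first instinct is to accept the map, since a floppy tail should be easy to reach. But those six acidic residues sit right against the motif, where they can slow ligation despite the disorder. I could lose the protein while waiting for it to react.

So I need a spacer, and stability decides which one. A single glycine would stay closest to native, but would probably need around four hours. Ten residues of glycine and serine could finish in about half an hour. I will take the longer spacer and retain the usual glycine after the motif.

I cannot bank on that timing, because it has little evidence behind it and assumes a roughly 200-fold excess of partner. I will pilot at room temperature with my real biotin peptide concentration, taking intact mass spectra every 30 minutes for four hours. I will divide product area by the total for product, substrate and hydrolyzed protein, grouping adducts with their parents. The preparative reaction stops where the plateau begins. Then I will check DNA binding against the unmodified fragment.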